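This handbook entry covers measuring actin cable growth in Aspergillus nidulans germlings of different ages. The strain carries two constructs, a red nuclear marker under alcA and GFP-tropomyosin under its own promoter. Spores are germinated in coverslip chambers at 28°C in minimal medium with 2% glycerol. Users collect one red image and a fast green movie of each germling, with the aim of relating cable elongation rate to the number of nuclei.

Cable rates can depend on the amount of probe bound to actin. When alcA drives Lifeact, glycerol produces enough to slow elongation about sixfold, which calls for 2% threonine plus 0.01% glucose instead.

1. Keep the glycerol for this strain. It contains no Lifeact, and alcA controls only the nuclear label, so lowering that expression would just dim the nuclei.
2. Film at 100–200 ms intervals, because cables change within seconds.
3. Divide length gained by time elapsed for in-focus cables, whose ends are reliable, and plot the rates against nuclear count.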